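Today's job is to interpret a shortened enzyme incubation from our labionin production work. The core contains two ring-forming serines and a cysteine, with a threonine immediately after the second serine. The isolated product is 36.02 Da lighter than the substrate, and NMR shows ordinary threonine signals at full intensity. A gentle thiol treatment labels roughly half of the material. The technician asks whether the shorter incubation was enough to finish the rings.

That threonine's position makes me pause. If it became dehydrobutyrine, labionin formation beside it could activate it toward thiols, and finished product could then label heavily. Here, though, NMR shows that the threonine is intact, and the two serines account for both lost waters. There is no dehydrobutyrine to activate. I can read the adduct in the normal way, as dehydroalanine that cyclization has not consumed. I will report incomplete labionin formation, ask for a longer enzyme incubation, and repeat the same labeling on that product.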